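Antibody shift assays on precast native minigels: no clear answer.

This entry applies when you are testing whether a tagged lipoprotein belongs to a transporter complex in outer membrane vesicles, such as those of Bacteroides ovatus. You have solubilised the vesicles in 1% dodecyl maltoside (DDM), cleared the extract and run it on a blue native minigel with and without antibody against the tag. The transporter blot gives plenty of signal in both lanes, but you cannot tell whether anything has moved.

Look at the lane without antibody. If its signal is a long streak, a real shift could be hidden. The suspected cause is vesicle lipid, which remains in the supernatant once dissolved, so further spinning or desalting is unlikely to help.

Wash the extract in the cold before adding antibody or dye.

1. Reserve an unwashed portion, then mix 100 µl of extract with 900 µl of native sample buffer containing 0.5% DDM.
2. Return it to 100 µl on a 100 kDa regenerated cellulose ultrafilter, starting at about 3,000 × g and mixing between short spins. Tighter membranes accumulate DDM micelles.
3. If necessary, repeat with 0.1% DDM.
4. Remeasure the protein and set up the antibody incubations.
5. Immediately before loading, add 0.5 µl of 5% Coomassie G-250 per 20 µl in 0.5% DDM, scaling down for less detergent.

Support for this remedy is qualitative, and lipid removal is unproven. Compare equal protein loads before and after washing, and use the fewest washes that give a compact band. Blot the filtrate too, and treat new, smaller bands as possible dissociation.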